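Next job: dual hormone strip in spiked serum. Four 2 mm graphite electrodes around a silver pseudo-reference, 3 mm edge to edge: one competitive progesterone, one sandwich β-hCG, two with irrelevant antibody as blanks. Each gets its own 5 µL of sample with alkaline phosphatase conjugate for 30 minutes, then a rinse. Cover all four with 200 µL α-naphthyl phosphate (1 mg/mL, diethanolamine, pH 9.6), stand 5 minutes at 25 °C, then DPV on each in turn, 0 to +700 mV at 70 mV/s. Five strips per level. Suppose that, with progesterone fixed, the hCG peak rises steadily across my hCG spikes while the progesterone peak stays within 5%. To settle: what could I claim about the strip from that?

The separate 5 µL incubations keep the binding reactions apart, so the main opportunity for mixing is the shared substrate drop. Could α-naphthol made at the hCG electrode reach its neighbours?

Take a diffusion coefficient of roughly 7 × 10⁻⁶ cm²/s. Five minutes standing plus four 10-second scans is about 340 seconds, giving a diffusion distance, √(2Dt), of roughly 0.7 mm. The gap is 3 mm, more than four times that, so very little product will cross in a still drop. Adding the substrate stirs the liquid briefly, but almost no product exists at that point.

The supposed result agrees. Appreciable spillover would push the progesterone peak upwards as hCG rose, yet it holds within 5%. The two blank electrodes would also reveal spreading product as a peak growing with hCG.

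Report the mean and SD of the five strips at each level, along with the blank currents and the fixed progesterone concentration. This series varies only hCG, so progesterone's dose response and any effect on the hCG reading belong to the reverse series.

I can claim that the strip gives a concentration-dependent hCG response in spiked serum while reading the progesterone channel in the same substrate drop, with no more than 5% change in the progesterone signal across the hCG range tested. At this spacing and timing, cross-talk from hCG to progesterone is negligible.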